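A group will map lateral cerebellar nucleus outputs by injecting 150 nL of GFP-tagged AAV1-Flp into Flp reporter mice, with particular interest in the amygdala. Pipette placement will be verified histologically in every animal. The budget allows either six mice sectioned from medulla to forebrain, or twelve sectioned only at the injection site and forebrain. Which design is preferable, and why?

Model answer: A misplaced pipette is the obvious concern, but both designs verify placement.

What remains is the assumption that a durable signal, read long after delivery, originated at the delivery point. If the labeling material can pass to other cells, they acquire the signal too, and the intended source appears to reach further than it does. Fluorescent protein from a tumour, for instance, accumulates on resident lymph node cells and makes cancer-free nodes look invaded.

Here, neurons that picked up stray vector would fill their own axons with reporter, and those axons would be mapped as cerebellar. Twelve mice could all repeat the error.

AAV1-Cre is known to be able to infect parabrachial neurons even when the cerebellar spot looks confined, probably by moving along the superior cerebellar peduncle. Their targets include the amygdala and nucleus reuniens. The Flp vector has the same capsid, so it should be suspected and checked, and only the six-mouse design collects the necessary tissue.

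The group should follow the peduncle rostrally and examine the entire ipsilateral parabrachial nucleus, including its external lateral part. At identical settings, nuclear GFP as bright as the injection core would suggest direct infection. They should exclude substantially infected mice, and confirm any amygdala projection retrogradely before claiming it.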